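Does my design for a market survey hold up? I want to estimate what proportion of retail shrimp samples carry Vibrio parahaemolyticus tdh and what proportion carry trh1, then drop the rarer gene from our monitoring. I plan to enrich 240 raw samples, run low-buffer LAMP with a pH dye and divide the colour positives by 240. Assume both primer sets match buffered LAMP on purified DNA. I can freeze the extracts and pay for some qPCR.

Your comparison works only if colour finds each gene as well as a reference method does in shrimp. A trh1 primer set can amplify without clearly changing xylenol orange in spiked, autoclaved shrimp, even while other targets read correctly and purified DNA shows no weakness. Colour there can require around a thousandfold more starting cells. That evidence is narrow, and your gap may differ or be absent. But such a gap could make trh1 look rare and lead you to drop the gene you were missing.

1. Before surveying, spike target-free shrimp with bacteria carrying each gene. Use replicates at five tenfold levels, from 1 to 10,000 CFU per 2.5 g, plus unspiked controls.
2. Enrich and extract exactly as for the survey. For raw seafood, 16 hours at 37 °C is workable.
3. Run colour LAMP and qPCR on each extract, and compare the lowest consistently detected levels separately for tdh and trh1. This step matters most, because a larger survey cannot correct a systematic undercount.
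4. Run both methods on your early market samples too, including naturally positive ones for each gene. Freeze all extracts.
5. If a gene matches qPCR in both spiked and natural samples, count it by colour. If it falls short, or you can't finish validating it, retest all its colour negatives by qPCR. Clear positives with valid controls need no retesting for this problem.
6. Calculate each proportion as (clear colour positives + colour negatives found positive by qPCR) / 240. Give a binomial confidence interval and state the detection limit.

Don't try to scale up the count by the ratio of detection limits. The number missed depends on how heavily the market samples are contaminated, which you don't know.

Spend the qPCR budget on validation and the negatives that need it, and keep monitoring both genes until those counts are complete.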